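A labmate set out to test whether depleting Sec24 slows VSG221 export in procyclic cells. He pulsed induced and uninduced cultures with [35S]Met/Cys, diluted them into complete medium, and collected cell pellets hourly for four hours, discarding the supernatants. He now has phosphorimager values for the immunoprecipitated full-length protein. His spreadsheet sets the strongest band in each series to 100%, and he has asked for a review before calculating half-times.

These samples cannot establish when labeling ended. Dilution fails to stop it promptly in some related lines, where incorporation lasts up to 30 minutes and offsets the loss of full-length VSG. Hourly pellets can miss this entirely. Scaling to the strongest band or dropping the first point is a poor repair, since protein is already being exported meanwhile.

He should run a short chase of both cultures, with and without cycloheximide, and keep the supernatants. Samples at 0, 5, 10, 20 and 30 minutes will show whether full-length plus released VSG is constant. A sustained gain indicates ongoing incorporation, while a drop suggests degradation or poor recovery. The effect has had little replication, and a constant drug-free total would justify his chase.

If there is a gain, he should redo both series with cycloheximide waiting in the warm diluent, at the lowest effective concentration from a 10–100 µg/mL titration. After checking whether the drug changes later decay, he can fit the fraction of time-zero signal from three biological replicates to exp(−kt) and calculate ln(2)/k.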